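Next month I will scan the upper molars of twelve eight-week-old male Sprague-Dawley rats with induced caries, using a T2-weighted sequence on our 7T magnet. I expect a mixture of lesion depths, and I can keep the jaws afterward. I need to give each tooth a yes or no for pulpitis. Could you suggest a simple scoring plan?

Most people would start by marking every bright horn "yes," but healthy horns in such rats are nearly always bright too. Add a third category, "nondiagnostic," for horn-only brightness, which can't exclude pulpitis either.

Get lesion depth from micro-CT and scan sound eight-week-olds identically. Mark "yes" where brightness under a deep closed lesion spreads well beyond theirs, or where pulp darkens around an exposure. This scoring is practical, but how accurately it diagnoses is unsettled. Send the nondiagnostic teeth, and any needing a severity grade, for histology.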